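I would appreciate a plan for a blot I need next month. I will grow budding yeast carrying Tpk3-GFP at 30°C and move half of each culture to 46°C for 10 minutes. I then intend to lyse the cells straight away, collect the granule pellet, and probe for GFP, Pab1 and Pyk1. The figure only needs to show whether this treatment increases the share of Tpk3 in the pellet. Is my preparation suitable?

Yes, your native preparation suits this job. The troublesome condition for Tpk3-GFP is mild heat. After 30 minutes at 37°C, it has foci in fixed cells but shows pellet enrichment only when crosslinked before lysis. You are using 46°C for 10 minutes, where native fractionation already detects its enrichment. Formaldehyde is unnecessary here and could introduce artefacts.

Harvest the heated and unheated cells, wash them, and lyse them in the same way. Clear the lysates at 2,000 × g for 10 minutes at 4°C. Spin the cleared material at 10,000 × g for another 10 minutes at 4°C, and keep both pellet and supernatant.

Blot the two fractions, using consistent loading proportions across samples. Divide the Tpk3 pellet signal by its supernatant signal, and compare that ratio between the 46°C and 30°C cultures. Check that Pab1 is enriched after heating and that Pyk1 stays soluble. Go ahead with unfixed cells, and present the increase as heat-dependent enrichment of Tpk3 in the pellet.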